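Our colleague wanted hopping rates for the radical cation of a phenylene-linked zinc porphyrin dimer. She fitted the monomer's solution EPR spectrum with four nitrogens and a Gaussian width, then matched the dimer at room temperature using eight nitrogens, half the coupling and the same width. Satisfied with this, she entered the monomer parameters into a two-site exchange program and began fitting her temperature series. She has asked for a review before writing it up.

The room-temperature match does not validate these parameters or establish fast exchange. Hopping narrows the unresolved proton contribution to the width, and broadening from a finite rate may mask that narrowing. Her nitrogen-only simulations could therefore misfit or inflate the rates. She should measure the proton couplings by frozen-solution ENDOR, check that monomer and dimer agree, and exchange the largest isotropic couplings explicitly. She must then refit the monomer's residual width at each temperature, with exchange negligible, before fitting only the rate. The expected bias rests on theory, so she should compare both models.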